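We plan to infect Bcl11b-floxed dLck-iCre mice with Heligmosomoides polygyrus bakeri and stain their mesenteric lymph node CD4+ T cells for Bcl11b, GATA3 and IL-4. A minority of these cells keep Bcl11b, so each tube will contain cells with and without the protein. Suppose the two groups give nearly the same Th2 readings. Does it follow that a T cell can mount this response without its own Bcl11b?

Write each population's response as a normal level, N, minus its losses. Deleted cells give D = N − I − S, where I is the intrinsic loss and S is any loss due to their surroundings. Protein-retaining cells, or escapers, give E = N − L, where L is whatever they lose.

Then E − D = I + S − L. A zero gap shows only that the losses balance. To conclude that I is zero, you must assume that L equals S.

In this infection and mouse line, that inference fails. Both populations shift towards low GATA3, and fewer of their GATA3-high cells make IL-4, yet mutant cells have an intrinsic defect.

Two further comparisons are therefore needed. Obtain N from separate, equally infected controls, ideally carrying Cre without a floxed allele. If E falls below N, the match between E and D cannot exclude an intrinsic role.

Next, give mutant and independently derived control cells the same surroundings. Reconstitute lethally irradiated CD45.1 hosts 1:1 with CD45.2 mutant and CD45.1/CD45.2 Cre-negative floxed marrow, and wait at least eight weeks before infection. Excluding host cells, compare each donor's GATA3+ IL-4+ share of CD4+ T cells. If mutants trail responding controls, conclude that the defect is intrinsic.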